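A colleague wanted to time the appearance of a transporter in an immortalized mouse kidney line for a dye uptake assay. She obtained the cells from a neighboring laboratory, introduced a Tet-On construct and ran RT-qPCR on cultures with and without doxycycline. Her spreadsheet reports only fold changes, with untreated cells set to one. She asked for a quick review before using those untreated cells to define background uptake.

Find out how the mouse line was immortalized before accepting that background. Ask the donating laboratory for every introduced regulator and the promoters on the immortalizing genes. A Tet-Off system would supply tTA, which activates a Tet-On construct's promoter in drug-free medium. Her background wells could then be full of transporter, and subtracting them would erase the activity she wants to measure.

Such continuous expression is known in human HGrC1 cells. Its extension to other lines rests on mechanism, so she should test her parental cells with a Tet-responsive reporter lacking rtTA. Bright signal that doxycycline suppresses points to resident tTA.

She should also restore the information that normalization removed. Subtract reference Ct from transporter Ct to obtain ΔCt, and report the untreated value beside the fold change, 2^(untreated ΔCt − treated ΔCt). Plentiful transcript with little change suggests that expression was already running.

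If tTA is active, she needs identically selected cells lacking the transporter construct's insert for background, and a cumate switch for timing. If it is absent and baseline expression is low, her plan stands.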